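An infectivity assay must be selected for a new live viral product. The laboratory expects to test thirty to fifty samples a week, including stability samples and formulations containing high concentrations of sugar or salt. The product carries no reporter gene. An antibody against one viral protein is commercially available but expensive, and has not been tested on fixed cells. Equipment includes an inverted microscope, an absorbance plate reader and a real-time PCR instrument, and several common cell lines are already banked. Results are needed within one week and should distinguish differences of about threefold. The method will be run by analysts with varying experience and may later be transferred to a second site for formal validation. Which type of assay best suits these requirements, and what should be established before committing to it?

I'd choose a 96-well TCID50 assay, read by absorbance after crystal violet or viability staining. It is cheap, limits analyst subjectivity and transfers well. Start with threefold dilutions, eight wells each, and three independent titrations.

First screen your banked lines for clear cytopathic effect within five or six days. Then fix the seeding density, read day and positive cutoff, checking against microscopy. Test virus-free and spiked formulations to find the dilution that removes sugar or salt interference. Confirm that different analysts can resolve a threefold difference, aiming for a standard deviation below 0.15 log on reported results, and that heat-stressed samples read lower. Bank single-use reference aliquots.

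If cytopathic effect is weak, try an immunostained focus assay, testing the antibody on fixed cells first. Otherwise, use infection followed by qPCR, since direct qPCR also counts noninfectious virus.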